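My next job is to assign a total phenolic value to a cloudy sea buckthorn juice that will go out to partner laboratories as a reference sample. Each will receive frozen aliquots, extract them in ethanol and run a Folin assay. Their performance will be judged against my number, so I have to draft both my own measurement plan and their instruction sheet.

Writing only "remove solids" on the sheet would invite trouble. A laboratory that filters this juice's extract before adding Folin reagent can expect to land a fifth to a third or so below one that filters after the colour develops. By comparison, choosing between a 10,000 rpm spin and a nylon filter beforehand hardly matters. No standard conversion will reconcile the two orders, as the difference depends on the sample.

The sheet must therefore fix the sequence. Everyone strains through 400 mesh cloth, combines 1 mL of juice with 4 mL of absolute ethanol and sonicates for 30 min. They complete the reaction on that suspension, then use a 0.22 μm Nylon 66 filter and read at 760 nm. They also filter their calibrants and reagent blanks, and run a sample blank with the colour reagent omitted.

I cannot claim that this recovers the true phenolic content, so the assigned value will be defined by the procedure. I will measure it with filtration last and score only results obtained in that order.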